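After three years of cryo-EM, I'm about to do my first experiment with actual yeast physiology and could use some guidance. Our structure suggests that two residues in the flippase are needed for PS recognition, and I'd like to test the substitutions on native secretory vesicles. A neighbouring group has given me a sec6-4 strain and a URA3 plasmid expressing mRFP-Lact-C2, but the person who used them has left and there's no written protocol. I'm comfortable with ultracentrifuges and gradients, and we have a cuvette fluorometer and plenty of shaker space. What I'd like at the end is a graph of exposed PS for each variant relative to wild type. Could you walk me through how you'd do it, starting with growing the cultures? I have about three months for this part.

First compare wild type with a catalytically dead flippase, since other flippases may mask the difference. Include probe-expressing cho1Δ, which makes no PS, as your zero. In synthetic medium its vesicles may give over half the wild-type signal, making large losses look modest. That size is uncertain, so measure it in every run. Allow a month to build these in sec6-4, replacing the endogenous genes.

1. Grow 500 ml of probe-expressing cells at 25°C to OD600 0.5, then shift to 37°C for two hours to accumulate vesicles, and check viability. Ideally integrate the probe and use rich medium; otherwise select without uracil. Give all strains identical medium with 1 mM ethanolamine, which cho1Δ needs.
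2. Spheroplast with Zymolyase in 1.4 M sorbitol with 10 mM azide, then Dounce in buffered 0.8 M sorbitol. Include 0.1 M NaCl thereafter to limit nonspecific binding.
3. Clear at 13,000 g, pellet at 100,000 g for an hour, and float through 15 to 30% Nycodenz.
4. Read vesicle fractions at 584/607 nm, subtract a no-probe blank, and divide by lipid phosphate.
5. Plot (variant − cho1Δ) / (wild type − cho1Δ) for four independent preps with same-day controls, checking total PS, probe expression and vesicle flippase levels.

If the controls don't separate, switch to NBD-PS transport in proteoliposomes.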